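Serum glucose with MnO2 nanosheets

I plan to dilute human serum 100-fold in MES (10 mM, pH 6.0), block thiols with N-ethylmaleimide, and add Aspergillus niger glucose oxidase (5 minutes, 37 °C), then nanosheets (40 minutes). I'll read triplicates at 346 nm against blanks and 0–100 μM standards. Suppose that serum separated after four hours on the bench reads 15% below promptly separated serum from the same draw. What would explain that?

I start with what the readout assumes: peroxide from glucose oxidase dissolves MnO2 and lowers its absorbance. In clean standards, nothing else reduces the sheets or consumes the peroxide, whereas serum can do both.

Could other reductants explain the difference? Serum glucose of roughly 5 mM becomes 50 µM after dilution, so I need to account for about 7.5 µM. N-ethylmaleimide deals with thiols, leaving roughly 0.5 µM ascorbate and 3 µM urate. Ascorbate decays on standing but is too scarce, and urate should barely change between portions of the same draw.

Could catalase leaking from red cells remove the peroxide before the sheets arrive? That could matter with appreciable haemolysis, but four hours of undisturbed clot contact normally causes little, and the hundredfold dilution and short enzyme incubation limit its effect. I would only pursue this if the delayed serum were noticeably pinker.

Then I consider the sample itself. A glucose measurement represents the draw only if glucose stays put, but blood cells keep metabolizing it until they are separated. At room temperature, they typically consume roughly 5–7% per hour, with variation by cell count and temperature. A 15% loss over four hours is comfortably plausible, if somewhat on the low side.

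I would read this as a real loss of glucose, about 0.75 mM from a starting 5 mM, through glycolysis during clot contact. I would separate serum within about 30 minutes, or use citrate-buffered fluoride tubes and validate that plasma in the assay if delays are unavoidable.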